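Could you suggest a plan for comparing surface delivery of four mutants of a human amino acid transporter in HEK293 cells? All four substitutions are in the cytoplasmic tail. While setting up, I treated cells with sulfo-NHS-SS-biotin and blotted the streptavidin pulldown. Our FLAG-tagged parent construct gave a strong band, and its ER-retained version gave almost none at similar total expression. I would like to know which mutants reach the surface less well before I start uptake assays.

A hasty ranking of pulldown bands would mistake a poorly expressed mutant for a poorly delivered one, so measure total protein too. Beyond that, your assay suits the job.

Biotinylation misleads when a protein lacks reactive extracellular amines, as can happen when its lysines are buried, pressed against the membrane or salt-bridged, or when mutations disturb the exposed ones. Your exact parent construct already labels well above its retained control, and tail substitutions leave those outside lysines in place. Go ahead as usual.

1. Transfect the parent, the retained control and all four mutants side by side.
2. Label intact cells on ice, quench, lyse and save some input.
3. Capture equal amounts of lysate with excess streptavidin beads.
4. Blot inputs and eluates within the linear range. Probe Na/K-ATPase for recovery and a cytosolic protein for leakage.
5. Divide surface signal by total signal, and express each ratio relative to the parent.

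Average across independent transfections, and treat differences within replicate variation as ties. Then proceed to your uptake assays.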